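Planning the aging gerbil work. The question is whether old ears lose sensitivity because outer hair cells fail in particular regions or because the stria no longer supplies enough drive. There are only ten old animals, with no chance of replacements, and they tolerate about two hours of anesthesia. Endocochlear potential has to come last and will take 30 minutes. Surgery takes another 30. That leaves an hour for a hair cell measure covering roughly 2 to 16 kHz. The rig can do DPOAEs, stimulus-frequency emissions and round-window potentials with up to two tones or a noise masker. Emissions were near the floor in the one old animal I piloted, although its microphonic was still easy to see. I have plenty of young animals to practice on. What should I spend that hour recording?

I'd record the round-window microphonic to a fixed low-frequency tone while stepping a high-pass masker along the cochlea. The tone drives hair cells throughout your range, and the change between cutoffs estimates each region's contribution, with little reliance on amplification. Strial failure should scale contributions down fairly evenly, in line with the endocochlear potential, whereas regional hair cell loss should leave a local deficit.

Start near 700 Hz at 75 to 80 dB SPL, with half-octave cutoffs from about 1.4 to 22 kHz. Interleave unmasked trials, subtract as vectors, and compare both absolute and normalized profiles with young ears, since the electrode favors the base. Expect roughly octave resolution, and you may miss narrow or apical lesions.

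Spend 10 minutes on CAP thresholds and a microphonic growth function, 30 on two masking runs, and five on repeat CAPs and a few high-level DPOAEs. That leaves 15 spare. Skip stimulus-frequency emissions.

Use the young animals to find a masker level that suppresses without shifting thresholds. Then give some furosemide and others a focal noise lesion, and confirm you can tell them apart before using an old one. If masking proves too coarse, keep the probe and sweep a suppressor tone from 2 to 16 kHz. Plot the vector difference against suppressor frequency, since it reflects the hair cells that tone saturates.

Fix every old cochlea for hair cell counts and strial histology, since both problems may coexist.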